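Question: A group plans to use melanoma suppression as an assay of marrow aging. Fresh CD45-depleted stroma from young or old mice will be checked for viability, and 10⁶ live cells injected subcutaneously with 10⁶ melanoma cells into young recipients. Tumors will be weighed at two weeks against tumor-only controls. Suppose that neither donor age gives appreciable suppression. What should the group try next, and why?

Model answer: Cell death during isolation is an unlikely explanation, because the dose is counted in live cells. The weak point is that the assay is set at one substantial input, with no evidence about which way the response slopes there. Where effect declines with amount, the instinct to strengthen a failed treatment takes the experiment further from success.

Here the input is one stromal cell per tumor cell. Doubling the stroma, or halving the melanoma cells, raises that ratio and could leave both ages looking inactive. A real difference between them would be missed.

The group should lower the stromal dose before altering anything else. Suppression by such cells can be marked at one per ten tumor cells, yet small at equal numbers and lost at two per tumor cell. Its cause is unknown and the evidence across laboratories is mixed, so this needs checking. They should retain 10⁶ melanoma cells and test 10⁵ stromal cells from each age, beside the original dose and tumor-only controls, using about twelve mice per group. Ages should be compared at a dose where young stroma reproducibly suppresses growth.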